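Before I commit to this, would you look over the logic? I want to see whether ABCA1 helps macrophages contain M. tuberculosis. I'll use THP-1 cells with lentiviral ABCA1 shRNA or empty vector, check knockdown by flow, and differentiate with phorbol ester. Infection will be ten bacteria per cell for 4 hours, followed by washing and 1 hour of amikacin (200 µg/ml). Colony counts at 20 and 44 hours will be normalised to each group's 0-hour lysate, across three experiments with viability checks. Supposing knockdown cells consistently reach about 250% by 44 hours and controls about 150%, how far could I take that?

If this result later proved misleading despite good knockdown and viability, the likeliest unseen step would be the hairpin itself. An empty vector controls for transduction and selection, but not for off-target silencing, and three experiments with the same line would reproduce any such effect faithfully. It would have to add about 0.7 of a bacterial doubling over 44 hours. That is modest enough to be possible, although nothing here makes it more likely than an effect of ABCA1, whose role in cholesterol export offers a reasonable link to the growth of a cholesterol-using bacterium.

Unequal uptake is another candidate, since ABCA1 alters membrane composition. Normalising each group to its own 0-hour lysate removes the direct effect on counts. A large difference in starting burden could still alter subsequent growth, but it would be visible in the raw 0-hour values, so it need not remain hidden.

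The later counts could also be distorted by extracellular growth or the loss of infected cells. Washing and amikacin remove most external bacteria, and M. tuberculosis divides only about once a day at best. Producing the whole gap this way would require substantial regrowth in one group, or roughly 40% greater loss of infected cells from the control wells. With comparable viability and intact monolayers, neither is likely over this short period.

The result would support the conclusion that the ABCA1 knockdown cells restrict M. tuberculosis less well, with about 1.7 times the net expansion of controls, or roughly 1.3 doublings against 0.6. That is reasonable evidence that ABCA1 contributes modestly to early containment in THP-1 macrophages, and the experiment is worth doing. A second independent hairpin against a non-targeting control, or a rescue, would secure the attribution to ABCA1. The counts would not distinguish faster replication from reduced killing, establish cholesterol efflux as the mechanism, or show protection in primary macrophages or people.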